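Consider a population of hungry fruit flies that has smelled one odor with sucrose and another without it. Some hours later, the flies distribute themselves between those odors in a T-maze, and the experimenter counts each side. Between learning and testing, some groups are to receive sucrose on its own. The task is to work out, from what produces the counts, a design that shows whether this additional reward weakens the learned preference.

Deliver the additional sucrose in an agar vial like the flies' housing, with no added odor, and compare it with plain paper in an identical vial. The design follows from the influences on the counts.

1. Choices reflect both learning and innate preference. With A flies at the rewarded odor and B at the other, define P = (A − B)/(A + B). If learning contributes m and odor bias contributes b, reciprocal trainings give approximately m + b and m − b. Their mean estimates m and forms one replicate.
2. Time and handling also affect m. Controls must therefore undergo the same transfers, in parallel and in alternating order.
3. If sugar removes a fraction f of learned approach, the control-minus-treated difference is D = m − m(1 − f) = mf. Detecting it requires controls that remember and a setting in which f exceeds zero.
4. That setting is the decisive choice. Repeating the sugar step in the maze seems the cleanest design, but there f is near zero, as it is when a novel odor accompanies the sugar. In unscented housing vials, f can be large. This holds for vial-trained flies too, so it cannot be deduced from matching or mismatching the training context.
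5. Accordingly, house flies in 25 ml vials with 3 ml of 1% agar and filter paper, at about 23°C and 60% humidity. Three hours after training, allow five minutes in matching vials lined with dried sucrose paper or plain paper. Restore sugar-free housing, test at 6 or 27 hours, and estimate D from at least ten replicates per condition.
6. Feeding could also lower approach through satiety. Add groups given five minutes of ordinary food, or sucrose three hours before training. Both should give D near zero.

Because D measures behavior, it establishes reduced expression and cannot establish erasure. Step 4 is unexplained and rests on one laboratory's evidence for sucrose memories up to about a day old. Check any other container by measuring D in it and in housing vials side by side.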